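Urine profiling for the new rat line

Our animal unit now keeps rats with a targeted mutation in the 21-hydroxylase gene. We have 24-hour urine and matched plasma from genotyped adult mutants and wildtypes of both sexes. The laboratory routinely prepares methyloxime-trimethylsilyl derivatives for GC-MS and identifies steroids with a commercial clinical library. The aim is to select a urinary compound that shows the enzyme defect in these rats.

A urinary marker forms when the steroid that builds up behind an enzyme block is metabolized and excreted. Adult rats, like mice, have little or no adrenal CYP17A1, so expect progesterone to build up. In deficient mice, the demonstrated marker for both sexes is tetrahydroprogesterone with three additional hydroxyls, tentatively at positions 6, 11 and 16. That evidence comes from a single mouse line, so treat the compound as a candidate in rats.

1. Record full scans and compare genotypes separately in each sex. Keep peaks that the library cannot name. This step matters most, because human analogy predicts too few hydroxyls in mice and may do so in rats. Pregnanediol may still be informative, but monitoring it alone could hide the peak you need.

2. Search first for a mutant-enriched compound consistent with C21H34O5, nominal mass 366. Derivatization adds 29 per ketone and 72 per hydroxyl, so one ketone and four hydroxyls give 683. Expect fragments at m/z 652 and 562, and confirm these calculated values experimentally. Examine other enriched peaks too, since rats may hydroxylate differently.

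3. Inspect the complete spectrum and retention index. Tetrahydrocortisol has the same formula, so the three ions cannot settle identity.

4. Take quantifier and qualifier ions from the spectrum you actually record, because predicted ions may be weak or suffer interference. Unless you have an authentic standard, label the assignment tentative and the concentrations semiquantitative.

5. Check that healthy animals of each sex excrete detectable tetrahydrocorticosterone before interpreting its absence. In mice, it falls in mutant females but is undetectable in males of either genotype, making it only a supporting marker for females.

6. Derive separate male and female cutoffs, then test them in independent genotyped rats and against plasma progesterone. Cutoffs tend to flatter the animals used to set them. Repeat the full scans when age, strain or mutation changes, since metabolism may change too.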